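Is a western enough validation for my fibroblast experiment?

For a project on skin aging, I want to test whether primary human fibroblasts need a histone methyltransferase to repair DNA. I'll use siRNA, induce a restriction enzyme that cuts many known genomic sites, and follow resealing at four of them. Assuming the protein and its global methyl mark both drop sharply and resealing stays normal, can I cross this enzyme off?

That result would leave it unresolved, because both blots average over the whole culture. With SIRT1 at a single engineered break in human cancer cells, a convincing bulk knockdown can leave substantial ChIP signal at the site, with recruitment just smaller or slower. How far that applies to other enzymes, primary cells or many simultaneous cuts is unsettled, so measure local depletion in your own experiment.

Grow extra targeting and non-target dishes for chromatin. Collect them uninduced and across the repair period, starting with 0, 4, 16, 24 and 48 hours after induction ends. Crosslink and sonicate, then split each sample between your blots and ChIP for the methyltransferase and its mark. Run qPCR beside all four cuts, divide by input, and compare with resealing at each time. Covering the whole period is what distinguishes late recruitment from none.

Cross the enzyme off for those sites, within your assay's sensitivity, once controls show clear recruitment and knockdown cells reseal normally with none throughout. If it still arrives, keep it on your list and try a degron or knockout next, repeating the ChIP.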